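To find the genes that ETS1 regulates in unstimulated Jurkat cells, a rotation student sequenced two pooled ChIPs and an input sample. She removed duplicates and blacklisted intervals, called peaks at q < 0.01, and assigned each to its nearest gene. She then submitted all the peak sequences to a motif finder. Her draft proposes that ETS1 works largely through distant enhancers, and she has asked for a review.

The enhancer claim depends on the least reliable part of this list. A q-value measures excess reads over input and does not predict how many sites will be confirmed. For a factor like ETS1 that occupies open DNA, a quarter or more of calls may be inaccessible. Those are predominantly distal and usually fail ChIP-qPCR. Please revise as follows, giving priority to the first two steps.

1. Download DNase-sensitive regions for Jurkat. A primary human CD4 T cell map is an acceptable alternative.

2. Trim each peak to the 250 bp with the highest enrichment. Keep it only when that interval overlaps a sensitive region, and archive the others. Do likewise for any factor you compare with ETS1.

3. Generate 1,000 random sets, matched in size, from input read positions. Your peaks should overlap the map far more often than these do.

4. Tabulate what was removed at promoters, meaning centers within 500 bp of a start site, and elsewhere. Expect mainly distal losses. Very heavy losses could reflect a poor antibody or an unsuitable map.

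5. Randomly pick 10 to 15 kept peaks, as many archived peaks, and as many open regions without peaks. Assay them in two independent ChIPs. Divide each region's percent input by the mean percent input of two negative loci, and count a ratio of at least two as bound. Only the kept group should pass regularly.

6. Confirm that archived peaks are much poorer in ETS motifs, active histone marks, and overlap with a partner such as RUNX1. If they are similar, or often pass qPCR, reconsider the map or the filtering.

7. Reassign genes using kept peaks, and run motif discovery separately on promoter and distal sites, which may favor different variants.

State in the draft that filtering sacrifices some true sites, with the number poorly known, and that qPCR using the same antibody cannot rule out cross-reactivity.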